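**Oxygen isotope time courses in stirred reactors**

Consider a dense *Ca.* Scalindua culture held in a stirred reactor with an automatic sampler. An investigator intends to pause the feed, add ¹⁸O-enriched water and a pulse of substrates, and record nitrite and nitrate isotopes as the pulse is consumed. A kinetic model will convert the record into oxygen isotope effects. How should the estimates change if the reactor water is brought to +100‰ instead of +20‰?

The true effects will stay the same, but expect the fitted ones to move by several per mil. With heavier water, the nitrite oxidation estimate becomes more negative and the reduction estimate more positive. The nitrate term, E = ⅔ × oxidation effect + ⅓ × water-incorporation effect, follows the oxidation estimate. Frequent sampling does not expose this, because a record from one water contains no comparison between labels.

Divide each harvest of biomass among vessels containing four waters, for example unlabelled, +26, +57 and +110‰, with three replicates of each. Raising the label in successive runs would confound it with changes in the culture. Fit every vessel on its own, allowing for nitrite–water exchange, and plot the oxygen effects, E and any nitrogen effects against water δ¹⁸O. Where trends appear, test their sensitivity by refitting at several fixed biological exchange rates shared by all waters.

The series is a diagnostic and supplies no correction. Combine the estimates only when they are precise, concordant and informed by the data beyond their priors. In all other cases, list them by water and propagate the range.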